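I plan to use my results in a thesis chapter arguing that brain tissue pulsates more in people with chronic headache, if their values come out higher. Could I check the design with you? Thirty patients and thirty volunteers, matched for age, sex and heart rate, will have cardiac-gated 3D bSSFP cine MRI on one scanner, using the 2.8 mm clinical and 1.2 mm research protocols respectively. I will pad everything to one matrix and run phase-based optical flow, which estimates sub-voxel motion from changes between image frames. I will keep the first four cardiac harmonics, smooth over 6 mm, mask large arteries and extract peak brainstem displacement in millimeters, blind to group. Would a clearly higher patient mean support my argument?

Every patient will be scanned at 2.8 mm and every volunteer at 1.2 mm, so any effect of voxel size will appear as an effect of headache. Matching and blinding cannot separate the two. A higher patient mean would remain persuasive only if coarse imaging could be trusted to lower the estimate or leave it unchanged.

Noise is one possible influence, because taking a peak turns random fluctuation into upward bias. The patient voxels have nearly thirteen times the volume and should be less noisy, so this would tend to raise the volunteers' values. Keeping four harmonics also limits it, making it an unlikely source of a false patient excess.

Padding equalizes the matrix without restoring missing detail. Padding in image space leaves voxel sizes different, so the motion filters span different physical distances, while padding in k-space merely interpolates. Correct conversion to millimeters fixes the units, but the algorithm still sees different structures in each group.

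That matters because bSSFP makes cerebrospinal fluid very bright and sensitive to flow. Brainstem displacement is only around 0.1 to 0.2 mm, whereas the adjacent fluid moves millimeters and changes intensity through the cycle. Coarse voxels mix more of that signal into the brainstem boundary and blur its internal texture, leaving the estimate more dependent on the contaminated edge. Optical flow can read those intensity changes as movement. A 0.1 mm shift changes a boundary voxel's contents by under 4% at 2.8 mm, so fluid fluctuations of a few percent could rival the true signal. Arterial masking leaves this fluid in place, and smoothing afterward spreads the error inward. Blurring could also reduce the estimate, so the net bias cannot be assumed conservative.

A clearly higher patient mean would not support the argument as designed. The confounding is certain, and artificial inflation is a credible risk of unknown size. Acquire both groups with the same protocol, preferably 1.2 mm, before attributing any difference to chronic headache.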